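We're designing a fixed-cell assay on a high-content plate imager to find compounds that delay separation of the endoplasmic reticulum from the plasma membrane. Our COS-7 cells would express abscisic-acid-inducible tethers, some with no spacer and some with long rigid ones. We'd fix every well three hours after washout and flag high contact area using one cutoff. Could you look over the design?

You have two spacer lengths sharing one fixation time. In U2OS cells, longer rigid spacers make contacts arise faster, expand more and dissolve more slowly, with extra area left when imaging stops. Should COS-7 behave likewise, long-tether wells could pass for hits without any compound effect.

Film both constructs through an identical induction and washout first. Compare half-times and the fraction of induced area persisting, in cells matched for initial membrane fluorescence. If they differ, give each its own fixation time and controls, and screen with whichever clears best.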